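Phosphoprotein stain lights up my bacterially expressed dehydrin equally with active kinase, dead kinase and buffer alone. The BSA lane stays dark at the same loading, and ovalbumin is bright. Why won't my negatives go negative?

Your dehydrin may already be phosphorylated. E. coli can phosphorylate a recombinant protein even without a co-expressed kinase, and the stain detects phosphate whenever it was added. How often this happens is unclear, so test the batch. Your BSA and ovalbumin show that the staining and destaining are working, and the buffer-only lane rules out the kinase prep as the source. The other serious possibility is that the stain is binding the dehydrin itself, without any phosphate. Dehydrins are unusually charged and often bind metals, so they could plausibly retain a metal-based stain such as Pro-Q Diamond where BSA does not. A stained contaminant at the same position is less likely.

The quickest test is to treat the dehydrin with lambda phosphatase and MnCl2 for 30 to 60 minutes at 30 °C, in a phosphate-free buffer without EDTA. Run it beside a mock treatment, with casein treated in parallel to prove the enzyme worked. If casein fades and the dehydrin does not, the signal is almost certainly nonspecific. If the dehydrin fades, dephosphorylate the batch and repurify it before the assay, since leftover phosphatase would oppose your kinase. Removal can be incomplete, so restain it and count only the increase over what remains. Intact mass would settle any doubt, since each phosphate adds 80 Da, and would help reveal a contaminant needing another purification step.

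For nonspecific binding, you can try loading two- to fourfold less, adding a destain wash and normalising to a total protein stain, but I would change the readout. Radiolabelled ATP is best because it reports only newly added phosphate. Start with 1 to 2 µg dehydrin, 50 to 100 ng kinase, 50 µM ATP containing a few µCi of gamma-32P ATP, and 10 mM MgCl2 for 30 minutes at 30 °C. Without radioactivity, use Phos-tag at 25 to 50 µM acrylamide-bound ligand, or mass spectrometry if you want sites. Keep untreated dehydrin alongside on gels, as these proteins run anomalously anyway.

Equal staining does not yet mean the kinase failed, because the background could hide a modest amount of real phosphorylation, or its sites could already be occupied. Include a known substrate next time so that a negative result is interpretable, and a kinase-only lane to identify autophosphorylation.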